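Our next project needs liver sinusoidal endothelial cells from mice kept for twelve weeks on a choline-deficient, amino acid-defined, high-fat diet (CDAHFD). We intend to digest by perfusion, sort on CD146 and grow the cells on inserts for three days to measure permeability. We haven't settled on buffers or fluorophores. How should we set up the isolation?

Whichever cell you want, you must first break up a whole diseased organ, and all its contents will share one suspension. If microbes have settled there in life, sterile tools can't exclude them, and sorting can't be trusted to leave them behind.

Stellate cell preparations from these same livers can be contaminated as a rule, while equally careful chow preparations are clean. Gut bacteria reaching the liver are the probable reason. I don't know that endothelial isolates suffer equally, but they start from a similar digest, and bacterial damage to a monolayer could pass for diet-induced leakiness.

I would adopt the stellate recipe. After the EGTA flush, have penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) present throughout digestion, washing, staining and sorting, and keep antibiotics on the inserts. Follow one diet preparation, one chow preparation and a buffer-only well daily. Bacteria in the first alone would point to the liver. Since these doses aren't validated for your assay, compare chow monolayers with and without them, then treat both experimental groups alike.

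As for fluorophores, avoid green. Although fibrotic, these livers yield fragile, droplet-laden cells, apparently stellate, whose green autofluorescence could put them in your positive gate. Label CD146 in far red, and set gates with an unstained sample from a diet mouse.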